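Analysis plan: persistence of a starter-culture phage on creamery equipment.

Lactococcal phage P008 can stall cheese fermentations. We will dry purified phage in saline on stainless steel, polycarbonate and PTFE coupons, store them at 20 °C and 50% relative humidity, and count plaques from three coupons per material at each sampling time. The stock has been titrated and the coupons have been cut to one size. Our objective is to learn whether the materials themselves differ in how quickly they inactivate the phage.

Persistence after drying depends on infectious units per area actually wetted. Identical drops would bead on PTFE and could make it seem protective through crowding alone, so all primary comparisons will use matched density.

**Inoculum.** We will photograph 2 µL footprints against a scale. Because saline retracts on PTFE, we will match by concentration, using target density × footprint / drop volume. Every material will receive 10⁵ and 10⁴ plaque-forming units/mm². Total doses and drying times will be tabulated.

**Endpoint.** Log titer will be regressed on log time with a curvature term, excluding time zero. Survival is the time at which the fit reaches a common detection limit, reported with a 95% confidence interval.

**Interpretation.** We will plot log survival against log density. Overlapping curves will point to density, while separation will suggest other material effects, possibly including drying speed.

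**Limits.** Matching is an extrapolation beyond glass and coated glass, so on steel we will check that one drop and four separate drops of equal density give similar survival. Conclusions will not cover milk residues or wet pipework.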